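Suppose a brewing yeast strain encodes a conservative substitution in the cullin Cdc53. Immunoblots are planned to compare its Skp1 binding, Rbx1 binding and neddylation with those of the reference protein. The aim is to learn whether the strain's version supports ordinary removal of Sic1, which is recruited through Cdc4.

At steady state, abundance equals synthesis rate divided by the degradation rate constant. That constant depends on assembly, capture and ubiquitin transfer, and the planned blots miss the last two. Human CUL3 E358Q demonstrates the gap in cultured cells, assembling normally without lowering EWS–FLI1. Cdc53 needs its own test.

Therefore compare Sic1 abundance across matched, nonsaturating cullin doses and empty vector, with proteasomes uninhibited. Secondarily, compare Cdc4–Sic1 binding at equal Sic1 input. Accept the variant as functional here only if the reference clearly lowers Sic1 and the variant keeps pace.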